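# Telling optogenetically evoked swallows from a reversed lookalike

When you score optogenetically evoked swallows from EMG in animals with variable viral expression, bursts in both submental and laryngeal muscles are not enough to identify a swallow. In urethane-anesthetized mice with reduced, uneven ChR2 expression in the postinspiratory complex, light can activate both muscle groups in reversed order, laryngeal peak first. This response lengthens with the pulse, whereas a swallow peaks in the submental muscles first and keeps its duration. Counting every two-channel burst can therefore inflate swallow probability.

The reversal probably arises from recruiting too few neurons, or mostly those on one side. Low count and asymmetry occur together in these mice, and injection placement and anesthetic depth may also differ, so no single factor can be blamed. One possible explanation is that the swallow pattern generator is incompletely engaged. Another is that this is ordinary laryngeal activation in an animal below swallow threshold, since that response also tracks the pulse and sometimes includes submental activity.

Record reference swallows by injecting 0.1 cc of water into the mouth, though some affected mice do not swallow water. Compare peak order rather than size, as light-evoked swallows are about a third shorter and can be weaker. Deliver 25 bilateral pulses each of 40, 80, 120, 160 and 200 ms, at 0.75 mW per laser and random respiratory phases. Compute lag as laryngeal peak time minus submental peak time, and relate burst duration to pulse length. A swallow has a positive lag and outlasts short pulses. Identify the lookalike by its negative lag and growing duration. Relate response type to transfected neuron counts on each side.

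To check the cause, take a mouse that swallows to both water and light, and interleave bilateral and one-sided pulses of 40 and 200 ms early in the respiratory cycle, dimming each in steps until swallows fail. Reversal only with one-sided light points to asymmetry, and reversal with dim bilateral light too points to low total drive. No reversal shifts suspicion to placement or animal state.

Reduced expression does not always produce the pattern, as very sparse expression can give laryngeal activation alone. Don't assume that it carries over to awake animals, other anesthetics or other sites. The usual split into swallows and graded laryngeal activation still holds in better-transfected mice and in virus-free ChATcre:Ai32 and Vglut2cre:Ai32 mice.

Before calling a two-channel burst a swallow, check its peak order and dependence on pulse length. If it is reversed and scales with the pulse, leave it out of the swallow count and report it separately as ambiguous.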